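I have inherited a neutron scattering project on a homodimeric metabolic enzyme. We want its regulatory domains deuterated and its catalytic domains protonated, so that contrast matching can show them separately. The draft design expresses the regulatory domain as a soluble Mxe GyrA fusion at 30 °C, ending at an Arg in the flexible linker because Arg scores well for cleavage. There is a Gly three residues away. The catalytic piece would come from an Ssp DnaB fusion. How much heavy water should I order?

I can't size the order from a cleavage score. What I get is fusion expressed × fraction intact at harvest × fraction thiolyzed × fraction ligated. Arg, like Lys and Gln, can hydrolyze so readily in warm cells that nearly half my deuterated domain could be unable to ligate before I even lyse them.

First, then, I'll move the junction to the native Gly and keep Arg in reserve. I expect Gly to lose no more than about a tenth and still give plenty of thioester. The evidence is narrow and not every lab agrees, so I need to see it work here.

Second, I'll express an unlabeled batch at 25 °C for about six hours and run a gel without thiols. After dividing each band's intensity by its mass, I'll calculate loss as free intein over free intein plus fusion. A large loss means trying another site or 18 °C. Cold cultures express less, so intact fusion per liter will decide.

Third, I'll load chitin without thiols and leave it at room temperature for at least 12 hours in 200 mM MESNA with strongly buffered HEPES, pH 7.4. I'll look for leftover fusion on the beads and an extra 124 Da on the released fragment.

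Fourth, I'll check the partner. DnaB fusions can cleave in the cell too, sometimes completely, so exposing the cysteine with a protease may be safer.

Fifth, I'll ligate as close to 1 mM as I can. Both subunits must be joined, so the efficiency is roughly squared: ligating half the chains gives a quarter complete dimers. I can recover unreacted pieces for another round. If ligation stays poor and both pieces are soluble, split-intein splicing in vitro is an option, though it may alter several linker residues.

Finally, I'll measure enzyme activity, since the junction adds a cysteine. Then I can calculate the order, allowing for poorer growth in heavy water.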